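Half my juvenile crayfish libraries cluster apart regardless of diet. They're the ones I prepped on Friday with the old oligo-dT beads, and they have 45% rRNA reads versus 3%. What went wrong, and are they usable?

Poly(A) selection worked poorly on Friday, most likely because the old beads had deteriorated, although tired buffers or incomplete washing can also leave that much rRNA. The libraries are probably usable for gene-level analysis, provided each diet is represented in both batches.

Remove the rRNA reads with SortMeRNA or by mapping to crayfish rRNA sequences, including the mitochondrial ones, then recalculate the normalisation. Friday's libraries will retain a little over half their reads, and roughly 10 to 15 million assigned to genes is workable for all but weakly expressed transcripts. Compare genes detected, duplication and gene body coverage too, since poor capture can reduce complexity and bias which transcripts you recover.

For that reason, expect some separation to remain after filtering. Include prep batch alongside diet in your DESeq2 or edgeR model, using uncorrected counts, and check that diet effects broadly agree between batches. If the libraries are complex but shallow, extra sequencing will help.

If they have low complexity, or a diet falls almost entirely in one batch, remake them from leftover RNA after checking its integrity. I would also do that if RNA and money are plentiful, as it gives the cleanest result. Use fresh beads, never frozen and fully resuspended, with two rounds of binding, and include two samples from the good batch to reveal any remaining prep effect.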